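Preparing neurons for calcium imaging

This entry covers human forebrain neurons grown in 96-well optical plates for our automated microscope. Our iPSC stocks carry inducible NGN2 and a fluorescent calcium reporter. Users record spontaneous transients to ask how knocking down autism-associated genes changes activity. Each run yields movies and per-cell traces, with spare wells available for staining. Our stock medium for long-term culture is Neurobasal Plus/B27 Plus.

1. Pattern for six days with LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM), moving from E6 to N2B27 after the first day. This establishes forebrain fate before NGN2 acts.
2. Wash and add doxycycline (2 µg/mL) for two days to drive neuronal conversion.
3. **Seed in ordinary Neurobasal with B27 lacking vitamin A.** Using our Plus stock now would make the cells more posterior, and lively traces would not warn you. Include maturation additives, doxycycline, Y-27632 (10 µM) and RO4929097 (500 nM). Renew 70% after two days.
4. Five days after seeding, give mitomycin C (1 µg/mL) for one hour to arrest dividing cells. Replace everything with retinoid-free medium containing RO4929097 (100 nM).
5. **Introduce Plus seven days after seeding.** It now promotes activity while leaving identity largely intact.
6. At two weeks, stain for FOXG1 and TBR1, aiming for about 80% each, and confirm low HOXA1 RNA. The timing comes from one laboratory, so qualify new lines with immediate, delayed and no-Plus wells.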